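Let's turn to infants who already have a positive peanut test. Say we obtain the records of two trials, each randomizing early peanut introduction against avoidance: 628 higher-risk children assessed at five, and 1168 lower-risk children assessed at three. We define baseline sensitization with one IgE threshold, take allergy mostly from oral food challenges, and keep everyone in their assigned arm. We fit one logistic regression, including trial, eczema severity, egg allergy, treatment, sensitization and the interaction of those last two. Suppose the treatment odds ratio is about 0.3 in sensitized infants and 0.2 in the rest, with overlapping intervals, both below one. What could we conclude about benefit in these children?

We first ask whether pooling such different cohorts could create an apparent benefit. Their risk of allergy probably differs in ways that eczema and egg allergy do not capture, and they were assessed at different ages. To bias the treatment comparison, however, those differences would have to track assignment to peanut or avoidance. Each trial randomized its own children, we kept them in their assigned arms, and sensitization was present before treatment, so unrecorded risk factors should fall on both arms alike, apart from chance. The trial term absorbs the overall difference between cohorts. We can therefore read the odds ratios as treatment effects averaged across the two trials.

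An odds ratio of 0.3 means about 70% lower odds of allergy, and its interval excludes no effect. As a rough illustration, if 30% of sensitized infants became allergic with avoidance, we would expect about 11% with early introduction. Because these infants start at higher risk, their absolute gain may well exceed that of the others. We cannot tell from 0.3 and 0.2 alone whether the relative benefit differs. That is judged from the interaction term and its interval, since overlapping intervals establish neither a difference nor equality.

We conclude that early peanut introduction substantially reduces later peanut allergy in already sensitized infants like those enrolled, as it does in unsensitized infants. A positive IgE test does not mean that the chance of prevention has passed.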